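A pellet of marine algae rinsed in saline can still have selenite from the growth medium stuck to its cells. Extraction mixes this with the selenium inside, so internal selenite reads too high. Phosphate washes reduce the error, probably by competing for surface sites.

Cell fractionation has a similar weakness. A moderate spin leaves small transport vesicles suspended in the cytosol, and their cargo is counted as free protein. The standard markers of contamination look clean because they mostly stay out of those vesicles. In each case, things recovered together are assumed to have shared a location.

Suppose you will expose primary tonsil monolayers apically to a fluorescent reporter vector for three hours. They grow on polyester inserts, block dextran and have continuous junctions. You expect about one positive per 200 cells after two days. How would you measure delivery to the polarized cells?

Match the parts before choosing an instrument.

| Role | Algae | Fractionation | Insert |
|---|---|---|---|
| Target | Cell interior | Cytosol | Polarized sheet |
| Bystander | Surface selenite | Vesicle cargo | Unpolarized cells on top |
| False comfort | Cells washed in saline | Absent markers | Intact barrier |

Cells on top are dosed first and may be more susceptible. Flow cytometry or projections could thus overstate delivery, and scoring only the highest cells would increase the error. The match has one limit: a cell can be entered within the sheet and then pushed out, so automatic exclusion could understate entry.

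- Stain nuclei, ZO-1 and E-cadherin, mount with a spacer, and acquire full-height confocal stacks in steps of 1 µm or less.
- Classify each positive in XZ and YZ. Integrated cells share their neighbours' junctional belt, whereas overlying cells sit above it.
- Calculate 100 × integrated positives / all integrated cells, listing overlying and ambiguous cells separately.
- Test for extrusion with unexposed inserts, earlier time points and apical washes before treating overlying positives as artifacts.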